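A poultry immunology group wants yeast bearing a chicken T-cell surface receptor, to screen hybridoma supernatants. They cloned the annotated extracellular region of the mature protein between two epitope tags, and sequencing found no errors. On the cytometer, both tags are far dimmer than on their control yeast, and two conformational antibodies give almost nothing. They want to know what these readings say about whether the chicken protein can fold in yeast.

Every reading counts only molecules that reach the surface. Above background, the N-terminal tag follows total display, the C-terminal tag follows full-length display, and antibody binding follows display multiplied by the folded fraction.

Both factors can depend on residues outside the fold. Annotation follows membrane topology, so it may include a short hydrophobic membrane-proximal stretch. Like a retained signal peptide, this can depress both tags and nearly abolish binding, probably through aggregation and retention. One construct therefore cannot separate a poor fold from a poor boundary.

To separate them, hold the fold constant. Remove any hydrophobic segment outside it, trying exon junctions and keeping structural cysteines and needed epitopes. Induce both versions three times, and set voltages on the control. For each stain, calculate:

R = untrimmed geometric mean / trimmed geometric mean.

If both tag ratios are well below one, the segment impairs display. A still smaller antibody ratio suggests impaired folding too. Keep the better construct, and suspect the fold if binding stays weak. The effect rests on one mammalian protein, so this comparison must decide for chicken.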